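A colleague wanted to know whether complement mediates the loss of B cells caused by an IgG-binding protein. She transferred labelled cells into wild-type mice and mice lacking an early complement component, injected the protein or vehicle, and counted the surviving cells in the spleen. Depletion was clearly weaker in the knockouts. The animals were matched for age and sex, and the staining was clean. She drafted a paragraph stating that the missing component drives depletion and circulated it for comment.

So far, she can say only that depletion is lower in the knockout strain. Her protein acts through complexes with circulating IgG, so each mouse supplied part of the active material. Lifelong loss of an immune gene can alter that supply, and poorer complexes could account for her entire difference. Matching total IgG would not settle this, because equal amounts of different subclasses can support anything from full depletion to none.

She should give both genotypes the same IgG and see whether the gap survives.

1. Cross genotype with protein or vehicle, with and without added IgG. If eight groups are too many, keep the four supplemented ones.
2. Pre-bleed for total IgG and subclasses.
3. Give all supplemented mice, vehicle controls included, 1 mg of polyclonal human IgG from one batch intraperitoneally. Monoclonal substitutes can cause fatal reactions on challenge.
4. After 24 hours, transfer labelled cells from one donor pool, ideally with distinguishable target and non-target B cells. Challenge four hours later.
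5. Harvest at 72 hours and confirm serum IgG. This timing suits protein A, and earlier counts may confuse slower deletion with less deletion.
6. Within each genotype and IgG condition, calculate depletion as 1 − (treated target recovery / mean vehicle recovery). Report the genotype gap with a confidence interval, and check that IgG alone removes no cells.

A persistent gap would make a direct role more plausible. If it closes, she should write that the component is not required under these conditions. Either result should be checked with a downstream knockout and with acute complement depletion in wild-types.

Rescue would not prove that the knockouts' antibodies were abnormal, which takes measurement. The approach rests on small experiments, and added IgG could hide a modest contribution, so she should repeat at a submaximal challenge dose if that matters.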